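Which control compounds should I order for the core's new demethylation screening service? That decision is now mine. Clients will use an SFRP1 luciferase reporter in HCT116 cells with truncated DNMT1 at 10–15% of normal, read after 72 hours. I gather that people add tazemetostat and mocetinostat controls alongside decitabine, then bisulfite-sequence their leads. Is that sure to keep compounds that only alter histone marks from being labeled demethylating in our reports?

Yes, provided sequencing decides the label, since it measures methylation directly. The controls tell me what to expect. EZH2, EED or class I HDAC inhibitors alone can boost this reporter some tenfold or more without demethylation, while methylated genes in parental cells largely resist them.

I'll order all three drugs and run them separately beside vehicle for 72 hours, measuring expression in our line and parental cells: tazemetostat at 1 µM, mocetinostat at 300 nM and decitabine at 200 nM. Our reports will say "demethylating" only when a lead brings promoter methylation below the vehicle level.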